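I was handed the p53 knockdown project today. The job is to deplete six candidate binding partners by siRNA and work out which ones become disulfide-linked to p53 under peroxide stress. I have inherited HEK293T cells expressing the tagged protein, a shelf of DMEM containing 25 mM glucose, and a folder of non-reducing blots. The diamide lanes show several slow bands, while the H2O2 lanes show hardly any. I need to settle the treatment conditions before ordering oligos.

My first instinct is to give the peroxide in PBS so that serum and pyruvate cannot consume it. But that doesn't rescue p53 complexes in cells raised on high glucose, and I would have no bands for a knockdown to remove. I need to grow the cells in 5.6 mM glucose and treat them in it as well, which may bring peroxide level with diamide. The evidence is thin, so I'll compare both media, each with untreated dishes, and try overnight and several-day adaptation. The knockdowns can start once I see reducible, peroxide-dependent bands.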